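A procedure chosen to carry out one reaction may also carry out another, and the detector will report the products of both.

Consider attaching radioactive fluorine to a protected amino acid ester. Heat and base can also flip the molecule into its mirror image. Supplying the fluoride with a neutral salt helps little, probably because that salt releases basic ions from the cartridge used to trap the fluoride.

Or consider digesting transfer RNA into its building blocks for mass spectrometry. Certain modified uridines emerge partly as an unidentified heavier product, probably made while resistant fragments are being cut. The expected form is undercounted, although digestion looks complete. In both cases, the finished mixture contains something that the handling introduced.

Now try a problem from plant biology.

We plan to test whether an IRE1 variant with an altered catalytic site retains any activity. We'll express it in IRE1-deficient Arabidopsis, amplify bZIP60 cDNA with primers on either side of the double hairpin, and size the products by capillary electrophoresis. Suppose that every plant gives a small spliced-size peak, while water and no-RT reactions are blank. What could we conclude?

We are again asking a reaction to handle an unusual molecule without altering it, and any side product will look as though it was there beforehand. PCR stands where the labelling and digestion stood, and folded, unspliced template is the susceptible material. Activity would be overestimated, and we might credit a dead enzyme with working.

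In fact, unspliced bZIP60 alone yields that small peak reproducibly, probably through its hairpins. Your blanks cannot expose it, because they lack the template. So conclude nothing yet. Amplify genomic DNA at matching unspliced input in the same run, and subtract its signal. Require samples to exceed the background mean by three standard deviations, and check that the parent mutant corrects to about zero. If the unspliced peak saturates, calibrate with spliced RNA and report corrected copies instead of a percentage.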